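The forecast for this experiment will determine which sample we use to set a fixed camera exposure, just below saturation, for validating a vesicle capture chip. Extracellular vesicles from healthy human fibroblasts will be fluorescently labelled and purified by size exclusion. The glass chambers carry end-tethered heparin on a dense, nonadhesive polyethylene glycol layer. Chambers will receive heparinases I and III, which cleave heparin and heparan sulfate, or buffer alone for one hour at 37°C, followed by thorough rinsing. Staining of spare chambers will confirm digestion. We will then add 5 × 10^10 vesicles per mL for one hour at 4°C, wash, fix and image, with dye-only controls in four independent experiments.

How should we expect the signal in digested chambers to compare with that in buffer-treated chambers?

The camera will count fluorescence remaining on the glass after washing, and we want that to represent vesicles held by heparin. Free dye or dye aggregates could also leave spots, but size exclusion removes most free dye, and the dye-only controls should reveal aggregates that travel with vesicles. Neither gives us a reason to expect brighter digested chambers.

The direction depends mostly on what digestion leaves behind. Heparin binds vesicle surface proteins such as fibronectin, which healthy fibroblasts make abundantly, and this binding needs no metabolic energy, so it should proceed at 4°C. Heparinase I cuts the highly sulfated stretches that dominate heparin, while heparinase III cuts less sulfated ones. Because each chain is attached at one end, any cut releases everything beyond it. On a cell, removing a sugar coat might uncover receptors and increase binding. Here it uncovers dense, nonadhesive polyethylene glycol, which these enzymes do not cleave, so we lose binding sites without gaining new ones. Short stubs may survive, but they offer fewer contacts to hold a vesicle through washing.

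Could leftover enzyme alter the vesicles themselves? They arrive after thorough rinsing and stay cold, so little enzyme should remain and it would work slowly. Could the high vesicle concentration hide the difference? It could fill the available sites and raise background sticking, narrowing the contrast. However, a filled surface with many sites still holds more than a filled surface with few, so the order would not reverse. The stained spare chambers will tell us whether the heparin was actually removed.

We should expect clearly lower signal in the digested chambers, with fewer bound vesicles and probably some residual fluorescence above the dye-only level. We can be confident about the direction, although the size of the drop depends on how completely the chains are trimmed. The buffer-treated chambers receiving labelled vesicles are the ones to use for setting the exposure just below saturation, and the experiment can go ahead as planned.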